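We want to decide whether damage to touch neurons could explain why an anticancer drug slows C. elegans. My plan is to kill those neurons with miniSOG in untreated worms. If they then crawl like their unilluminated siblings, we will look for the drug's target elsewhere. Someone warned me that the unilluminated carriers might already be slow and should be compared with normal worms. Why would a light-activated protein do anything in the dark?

The cause is unknown. Chronic dysfunction of the neurons, stray light, the array or its marker, and strain background are all possibilities. What happens is that worms expressing miniSOG in touch neurons can crawl poorly without the light treatment. It has been seen in a single strain, and other labs' results are mixed, so check your line.

You can do that without knowing the mechanism. Record dark carriers, transgene-free siblings and wild type as young adult hermaphrodites on food, after 30 minutes of settling. This detects an impaired control under any of those explanations, although a background effect appears only against wild type. Include mec-4 mutants, which should be slow if the assay works.

Otherwise, two impaired groups could match and send you away from the very cells that explain your drug's effect. A sound line will match both references and can go on to ablation, with illuminated noncarriers alongside. If yours is slower than either, keep touch neurons as a candidate and test them with another line or acute silencing through ACR1.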